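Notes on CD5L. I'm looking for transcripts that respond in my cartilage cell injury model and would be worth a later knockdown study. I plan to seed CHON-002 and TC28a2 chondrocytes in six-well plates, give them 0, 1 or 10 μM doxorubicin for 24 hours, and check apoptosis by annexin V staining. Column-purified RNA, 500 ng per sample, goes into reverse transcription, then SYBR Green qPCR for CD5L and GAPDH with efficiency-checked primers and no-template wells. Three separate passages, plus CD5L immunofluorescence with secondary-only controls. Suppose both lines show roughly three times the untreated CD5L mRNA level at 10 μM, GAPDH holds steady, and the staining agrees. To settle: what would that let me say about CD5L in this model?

My first question is whether this response might be peculiar to doxorubicin, which damages DNA and perturbs transcription as well as causing apoptosis. It could be, and that would matter if I claimed that CD5L responds to lethal stress generally. But doxorubicin injury is my model, so even a wholly drug-specific response would qualify the transcript for follow-up.

Next I ask whether the normalisation really cancels. Treated cells may contain less RNA, so equal input and steady GAPDH establish enrichment within the RNA pool, without strictly counting copies per cell. To create the whole effect, total RNA and GAPDH would both have to fall by about two-thirds while CD5L stayed put. Some loss is plausible, but that would not readily explain brighter protein staining too.

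The treated cells also contain a fluorescent drug that the untreated cells lack. Doxorubicin could add signal, particularly in nuclei and in the orange-red channel. My secondary-only controls, matched to each dose, would reveal that, and it cannot explain the qPCR result from purified RNA.

I could therefore say that 24 hours of 10 μM doxorubicin raises relative CD5L mRNA about threefold in both chondrocyte lines, with staining supporting a rise in protein. That makes CD5L a reasonable knockdown candidate. Whether it promotes death, protects against it or merely accompanies it is what the knockdown would test.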